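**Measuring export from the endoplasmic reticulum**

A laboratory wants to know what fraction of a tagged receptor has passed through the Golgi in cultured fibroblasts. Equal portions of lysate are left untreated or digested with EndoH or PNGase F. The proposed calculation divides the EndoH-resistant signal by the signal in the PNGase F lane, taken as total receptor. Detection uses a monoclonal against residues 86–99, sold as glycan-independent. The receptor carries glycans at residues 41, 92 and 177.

The glycan at residue 92 lies inside the antibody's epitope, which makes the proposed denominator unsafe. PNGase F leaves aspartate in place of that asparagine, and an antibody that needs no glycan may still fail to bind the altered peptide. The "total" can then shrink or vanish, inflating apparent export, even beyond 100%. Finding that residue 92 is not a critical contact would not remove this risk.

EndoH retains the asparagine with one sugar attached. Take both quantities from that lane:

Fraction processed = resistant signal ÷ (resistant signal + sensitive signal).

Use unsaturated exposures, and confirm the fraction on a duplicate blot probed for the tag, since the calculation assumes equal detection of both forms. Check loading with a total-protein stain. If the tag reveals a backbone band after PNGase F that the monoclonal barely detects, recognition has been lost, and that monoclonal signal must be excluded from quantification.

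How often antibodies fail this way is poorly established, and the added negative charge remains a proposed cause. Comparing epitope peptides with asparagine or aspartate at position 92 tests it directly.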